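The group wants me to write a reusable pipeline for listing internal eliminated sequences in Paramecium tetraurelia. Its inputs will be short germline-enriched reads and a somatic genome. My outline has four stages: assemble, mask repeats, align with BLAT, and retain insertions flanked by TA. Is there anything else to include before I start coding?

This design finds most elements but drops a few percent, among them neighbours separated by only a nucleotide or so. Real uncalled sites still show up as clusters of alignment ends when reads are mapped straight onto the somatic genome, so that comparison belongs in the code. I'll log where a few dozen such sites disappear, and do likewise for artificial pairs and single controls. Should pairs turn up among the rejected insertions, I'll test cutting those into two TA-bounded deletions. Version one will output the standard catalogue plus a separate candidate list.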